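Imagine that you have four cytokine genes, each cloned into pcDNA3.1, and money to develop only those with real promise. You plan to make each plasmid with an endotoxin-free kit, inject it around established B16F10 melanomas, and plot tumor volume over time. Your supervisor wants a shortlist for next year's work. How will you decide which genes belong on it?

Most of you would test each curve against saline and advance whatever reaches significance. But a useless gene could pass that test. Empty pcDNA3.1 from the EndoFree kit slows these tumors by itself, even with a Limulus result under 0.1 EU/ml. Perhaps an immune stimulant travels with the DNA, or perhaps the DNA is mildly active. Either way, you could lose a year.

Vector that has also been through Triton X-114 barely affects growth, so put all four constructs and the empty backbone through it, with endotoxin-free reagents. Start at 0.8 mg/ml in TE, and add pH 5.2 sodium acetate to 0.3 M. Vortex in 0.03 volumes of detergent equilibrated with TE. Give it 15 minutes on ice, ten at 37°C, and two at 400 × g at room temperature. Your DNA is on top. Collect it and extract twice more, then recover it with 0.7 volumes of isopropanol and a 70% ethanol wash.

Now dose all five equally, and shortlist the genes that outperform the extracted backbone.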